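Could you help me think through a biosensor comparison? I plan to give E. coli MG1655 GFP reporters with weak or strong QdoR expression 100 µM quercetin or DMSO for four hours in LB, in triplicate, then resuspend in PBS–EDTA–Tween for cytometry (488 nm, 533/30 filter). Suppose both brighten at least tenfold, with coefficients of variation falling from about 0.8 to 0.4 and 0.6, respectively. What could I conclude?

Consider what one of your cells goes through. Quercetin enters, QdoR releases the reporter promoter, and GFP accumulates over several divisions and into slowing growth. Four hours is ample for most of it to mature. In PBS–EDTA–Tween the cell largely stops making protein and its outer membrane becomes leakier, but stable GFP stays behind the inner membrane. With reasonably prompt acquisition, you are measuring the state it reached in LB.

Could quercetin change the spread independently of QdoR? It can fluoresce weakly when bound to cell material, and adding a uniform signal would lower the CV. To halve the CV that way, though, it would have to supply about half the induced fluorescence, or at least five times the entire uninduced signal. That is unlikely for a compound poorly excited at 488 nm and largely removed on resuspension. It might also alter growth or cell size, but 100 µM is generally well tolerated by E. coli, and both strains receive the same dose, so this is a poor explanation for 0.4 versus 0.6.

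The dim DMSO cells deserve a little more care. If they lie close to background, autofluorescence and detector noise will contribute to their CV of 0.8, which affects the exact size of the fall. That matters much less for the induced cells, which are at least ten times brighter.

You could conclude that both circuits respond strongly, that induction reduces their relative cell-to-cell variation, and that the weak-QdoR circuit gives the more uniform output at this dose and time. This fits fuller derepression with less QdoR, while residual repression keeps the strong-QdoR cells sensitive to differences in repressor level. Report the means alongside the CVs, since noise commonly falls as expression rises, and the absolute spread has actually grown. The result does not by itself show a noise difference at equal mean expression.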